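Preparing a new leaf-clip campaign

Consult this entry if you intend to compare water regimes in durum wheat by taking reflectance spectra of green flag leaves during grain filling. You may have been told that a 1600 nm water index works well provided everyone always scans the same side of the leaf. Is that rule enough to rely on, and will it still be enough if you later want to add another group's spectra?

Most people would clip whichever side comes to hand and average the readings. The lower face reads wetter on these indices, possibly owing to differences in structure or composition, so unequal mixtures of faces can create or hide a treatment difference. Fixing the face reliably removes that bias from your own scans.

1. Scan the upper face and record it each time, so that later users can match it.
2. Calculate (NIR − R1600)/(NIR + R1600) from reflectance. It is among the indices most responsive to water regime.
3. Scan both sides of about 20 leaves from each extreme treatment. Compare the paired gap with the treatment gap, for the index and the estimate in step 5, to see whether either tolerates mixing.
4. Ask other groups which face they scanned, because two internally consistent datasets can still come from opposite faces.
5. If their faces match yours, keep the index. Otherwise, fit PROSPECT 5 to all spectra and compare equivalent water thickness, which distinguishes irrigated from rainfed plants with no detectable dependence on face.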